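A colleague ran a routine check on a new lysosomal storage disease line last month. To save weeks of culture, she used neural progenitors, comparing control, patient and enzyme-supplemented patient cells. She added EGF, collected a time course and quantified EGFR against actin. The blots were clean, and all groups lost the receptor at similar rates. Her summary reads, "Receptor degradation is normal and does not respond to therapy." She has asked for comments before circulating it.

**Review**

The blots support only the statement that these progenitors degrade EGFR normally. Two choices could each have concealed a treatable defect. First, receptors take different routes to lysosomes, and patient neurons can clear EGFR while retaining the raft-dependent coxsackievirus and adenovirus receptor (CAR). Second, that failure may emerge only after differentiation. Changing just the receptor or just the cell stage could therefore still miss it.

She should repeat her three groups as neurons and measure both receptors. For CAR, she should bind recombinant canine adenovirus type 2 fiber knob at 200 ng/mL for 15 minutes at 4°C, then warm the cells to 37°C in ligand-free medium. Sampling at 0, 0.5 and 2 hours is a starting point, to be adjusted until controls show obvious loss. Each receptor/actin ratio should be expressed as a percentage of time zero.

Persistence of CAR alone would indicate a cargo-selective defect, and renewed loss with enzyme would indicate rescue. Evidence across diseases is lacking, so her own comparison must decide.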